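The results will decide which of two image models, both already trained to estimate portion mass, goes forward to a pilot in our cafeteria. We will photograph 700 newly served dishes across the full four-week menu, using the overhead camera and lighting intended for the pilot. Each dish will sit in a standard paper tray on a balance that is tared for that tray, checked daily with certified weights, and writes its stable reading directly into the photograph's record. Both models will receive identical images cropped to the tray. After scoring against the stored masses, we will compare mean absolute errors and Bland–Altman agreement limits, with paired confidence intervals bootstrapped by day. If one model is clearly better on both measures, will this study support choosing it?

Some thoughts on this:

The comparison depends first on the stored masses. Daily checks with certified weights cover balance drift, and writing stable readings directly into each record prevents transcription errors. Individual paper trays will differ slightly from the tare, but probably by a gram or so against portions of tens to hundreds of grams. An error of one gram can change either model's absolute error on that dish by at most one gram, and such changes will largely average out over 700 dishes. That could hardly create a clear lead.

A model could also score well for a reason that disappears in service, such as a visible balance display or unusually favourable photographs. Cropping to the tray excludes the display, while the camera and lighting are those intended for the pilot. Both models are already trained and the dishes are newly served, so neither can have memorised the test images. Covering the full menu also prevents a model from winning on an unrepresentative handful of foods.

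Dishes served on the same day share recipes, batches and servers, so treating all 700 as independent would overstate precision. Resampling whole days keeps that dependence intact, and pairing accounts for dishes that both models find difficult. Four weeks supplies roughly twenty to twenty-eight days. Bootstrap intervals from that many clusters can be slightly narrow, which would matter for a borderline difference but is unlikely to overturn a clear one.

Finally, a low mean absolute error could conceal a consistent bias or occasional large misses. The Bland–Altman limits respond to both, because bias shifts their centre and large misses widen them. Errors may grow with portion size, making the overall limits approximate for any particular dish, but both models face the same representative range of portions, so the comparison remains fair.

Yes, if one model is clearly better on both measures, this study will support choosing it for the cafeteria pilot with high confidence. Go ahead as planned.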